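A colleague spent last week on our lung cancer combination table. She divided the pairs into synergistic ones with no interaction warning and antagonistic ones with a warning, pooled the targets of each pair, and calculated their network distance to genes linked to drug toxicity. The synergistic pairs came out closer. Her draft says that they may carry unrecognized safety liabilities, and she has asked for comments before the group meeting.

Synergistic anticancer pairs without warnings tend to lie closer than antagonistic, flagged pairs to toxicity genes and disease genes alike. Her result is therefore the expected pattern, and it does not support a claim of hidden harm.

She should first repeat the calculation with lung cancer genes, unrelated gene sets, and random targets matched for number and degree. Numerous or central targets could put a pair near almost everything. That explanation is untested, and correcting for it may not turn the ordering around.

The main revision is to replace distance with propagation followed by enrichment, which asks where the targets' influence concentrates. Using STRING edges above 400, she should spread a starting probability p₀ evenly over each pair's pooled targets and repeat p ← 0.5Wp + 0.5p₀ until it settles, with W the normalized adjacency matrix. She should then remove the seeds, sort the remaining probabilities, and retain genes above the point farthest from the line connecting the curve's endpoints. Positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes gives normalized scores to compare by rank-sum tests in both directions.

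Disease scores should tend to be higher in her synergistic group, and general toxicity and liver injury scores in her adverse group. Heart and nerve toxicity may still run backwards, so she should check those lists for lung cancer genes.

If she wants a classifier, she must use training folds alone to select sets differing as expected and cutoffs maximizing balanced accuracy. Disease sets vote +1 above their cutoff and −1 below, and toxicity sets do the reverse. Votes are averaged within each category and then across the two, with positive scores called effective. She should report specificity, since many adverse pairs can slip through.

Finally, the draft should acknowledge that her groups differ in both synergy and warnings, so no difference can be attributed to safety alone.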